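**Losses before measurement**

A total comes out low whenever an early step diverts some of the target into material that nobody examines.

Consider cells fed a fluorescent lipid to find how quickly they break it down. The products mostly pass out into the culture medium. An analyst who pours this away and extracts only the cells finds little product, and underestimates the breakdown.

Health records can mislead without any chemistry. Some countries bill heart attack patients who die in the emergency department as outpatients. Inpatient files then omit those deaths, and mortality looks better than it is. In both cases, the chance of being left out is tied to the very thing being counted.

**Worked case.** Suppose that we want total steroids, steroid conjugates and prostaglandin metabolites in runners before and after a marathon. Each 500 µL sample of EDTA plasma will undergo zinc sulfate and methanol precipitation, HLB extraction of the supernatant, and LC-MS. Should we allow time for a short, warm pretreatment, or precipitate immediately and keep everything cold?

The supernatant corresponds to the extracted cells and the inpatient files, and the pellet to the medium and the outpatient bills. Since many of these analytes bind protein, immediate precipitation probably sends some into the pellet, understating the runners' concentrations.

Medium can be saved and records merged, but a protein pellet is unfit for the column, so here we intervene before the separation. Choose the warm pretreatment, and make it a proteinase K digestion. That choice rests on limited experimental evidence: digestion improves recovery, phosphoric acid can lower it, and the analytes tested tolerate brief warming.

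After adding internal standards, shake the plasma with 0.4 mg/mL enzyme and 5 mM calcium chloride for 15 minutes at 37 °C. Add 250 µL of 0.1 M zinc sulfate and 500 µL of cold methanol, then shake and centrifuge in the cold. Bring the supernatant to 25% methanol with water and load it onto HLB.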